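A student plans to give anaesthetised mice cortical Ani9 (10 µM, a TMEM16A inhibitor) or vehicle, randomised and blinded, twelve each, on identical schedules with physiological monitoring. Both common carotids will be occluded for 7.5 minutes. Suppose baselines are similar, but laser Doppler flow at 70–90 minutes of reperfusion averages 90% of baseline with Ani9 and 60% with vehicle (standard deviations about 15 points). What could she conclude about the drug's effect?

Laser Doppler flowmetry uses light scattered by moving red cells to follow relative perfusion in a small volume of cortex, so each mouse is compared with its own baseline. TMEM16A is a calcium-activated chloride channel that depolarises pericytes and smooth muscle, reinforcing contraction. Blocking it should therefore help vessels stay open after ischaemia.

Flow can also drift during prolonged anaesthesia, which might contribute to the fall from baseline. However, both groups are anaesthetised for the same time, with random allocation and physiological monitoring, so that drift is shared and does not explain the gap between them. The gap is 30 percentage points, with a standard error of about 6, giving a rough 95% confidence interval of 17 to 43 points.

She can conclude that cortical Ani9 substantially improves perfusion at 70–90 minutes of reperfusion in these anaesthetised mice. It reduces the shortfall from 40% to 10% of baseline, or by roughly three quarters. This is consistent with TMEM16A-dependent constriction limiting blood flow after the carotids reopen.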